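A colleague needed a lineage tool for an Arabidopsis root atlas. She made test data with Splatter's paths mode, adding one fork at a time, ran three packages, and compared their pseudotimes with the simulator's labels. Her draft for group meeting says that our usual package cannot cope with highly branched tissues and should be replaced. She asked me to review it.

Blaming the package for falling scores is customary, but it assumes the data still resemble their labelled tree. As forks multiply, Splatter increasingly places unconnected segments close together, which misleads some packages far more than others. Before replacing anything, colour cells by true branch and, as a rough check, calculate the share of nearest-neighbour links between branches lacking a common fork. Do this in normalized expression and each embedding. Compare packages only where such links are rare, then repeat with another simulator, similarly checked. Switch if the disadvantage survives both tests.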